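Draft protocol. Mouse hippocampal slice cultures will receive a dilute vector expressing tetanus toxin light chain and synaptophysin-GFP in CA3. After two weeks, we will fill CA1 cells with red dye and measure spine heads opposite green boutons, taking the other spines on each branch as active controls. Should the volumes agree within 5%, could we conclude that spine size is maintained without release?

Comments. The controls are defined by failure to show a signal. Such pass-or-fail rules tend to misplace real cases that lack the expected look. In computational drug screening, keeping only receptor models that hold a ligand in its familiar pose can discard the model that screens best.

Here the overlooked case would be a weakly expressing axon, dark but silenced. Its spines would join the controls and pull the means together, so agreement within 5% would be inconclusive.

The toxin is an enzyme, and in sparsely infected neuronal cultures many terminals without detectable GFP can lose its target, VAMP2. No stricter cutoff removes them. For these slices that remains a suspicion, so please revise as follows.

1. Infect sister slices on the same day with a reporter-only vector, at similar sparseness.
2. Compare spines opposite green boutons in both groups, using GFP-free postsynaptic cells.
3. Stain spare slices for bassoon and uncleaved VAMP2. Hidden silencing should make VAMP2 loss commoner among dark terminals than in toxin-free slices.
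4. Compare overall activity, and analyse by slice, with preparation as a block.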